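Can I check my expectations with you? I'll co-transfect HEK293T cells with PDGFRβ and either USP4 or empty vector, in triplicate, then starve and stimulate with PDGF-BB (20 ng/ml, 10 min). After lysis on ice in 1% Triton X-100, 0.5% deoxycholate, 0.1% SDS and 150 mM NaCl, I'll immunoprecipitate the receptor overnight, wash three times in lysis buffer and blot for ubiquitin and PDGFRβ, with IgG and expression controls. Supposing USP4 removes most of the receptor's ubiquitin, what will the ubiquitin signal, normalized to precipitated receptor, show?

You should see substantially less ubiquitin per precipitated receptor with USP4 than with empty vector. Expect a strong smear running upward from the mature receptor, at roughly 180 to 190 kDa, in the stimulated vector samples, and a much fainter one with USP4.

I do ask myself whether that smear could belong to something riding along with PDGFRβ, since an activated receptor recruits plenty of partners and the ubiquitin antibody sees them all. To obscure your result, those proteins would have to survive the extraction, run in the receptor's size range and carry ubiquitin in amounts rivalling the receptor's own. Your buffer is essentially RIPA, with both deoxycholate and SDS, and an overnight incubation followed by three washes in it should remove most loosely bound partners. It isn't fully denaturing, so a little may remain, but you're enriching an overexpressed receptor at about the time its ligand-induced ubiquitination peaks. The receptor should dominate that part of the lane, and most leftover partners will run lower down. I wouldn't change the protocol for this.

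Quantify the smear from the receptor band upward and divide by PDGFRβ in the same precipitate, which corrects for differences in expression or recovery. The IgG lane should be nearly blank in that region. If USP4 strips most of the ubiquitin, the normalized signal should drop to a fraction of the vector value across your triplicates.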